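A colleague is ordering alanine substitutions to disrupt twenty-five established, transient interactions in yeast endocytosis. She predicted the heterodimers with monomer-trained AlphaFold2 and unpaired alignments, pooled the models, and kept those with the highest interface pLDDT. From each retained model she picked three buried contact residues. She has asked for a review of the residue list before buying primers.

The residue list is only as good as the poses, so revisit the model selection before ordering. Interface pLDDT recognises very accurate models well, but is less successful at telling moderately accurate ones from wrong ones. Her filter may have lost useful interfaces while admitting false contacts. Interface energy makes that distinction better, probably because misdocked chains tend to pack sparsely against each other.

She should return to all the models, including the rejects, and put them through Rosetta FastRelax. Backbone and side chains should be tethered to their input coordinates, with ramping disabled, so that clashes ease while poses stay put. She should then run InterfaceAnalyzer with REF15 and choose residues from models whose cross-interface energy is around −16 Rosetta units or more negative.

Interface pLDDT above about 84 or pTM above 0.8 adds support, but an energetically good model should survive unremarkable confidence.

Experience with this approach differs between laboratories. Before paying for primers, she should score predictions of related, solved complexes both ways, confirm that energy wins, and adjust the cutoff.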